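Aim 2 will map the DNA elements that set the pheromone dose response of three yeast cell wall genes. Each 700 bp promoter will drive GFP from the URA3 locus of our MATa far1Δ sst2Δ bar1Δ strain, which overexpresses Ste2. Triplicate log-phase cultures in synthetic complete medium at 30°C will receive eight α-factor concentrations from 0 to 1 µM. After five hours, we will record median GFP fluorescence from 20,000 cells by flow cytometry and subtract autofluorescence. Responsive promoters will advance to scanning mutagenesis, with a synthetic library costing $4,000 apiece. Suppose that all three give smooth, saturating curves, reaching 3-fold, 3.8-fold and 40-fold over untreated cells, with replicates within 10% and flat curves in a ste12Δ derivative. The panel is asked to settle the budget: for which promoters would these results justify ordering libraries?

A library is worth buying only if the fluorescence change reflects regulation through the promoter's own sequence. Noise is not a serious objection, since even 3-fold far exceeds the 10% replicate spread. Ligand degradation is limited by bar1Δ, and the saturating curves show adequate dose coverage. The flat ste12Δ curves establish that the responses require the mating pathway's transcription factor.

That does not establish that they are specific to these promoters, however. Flow cytometry reports GFP per cell, which depends on cell size and dilution by division as well as on transcription. If pheromone slows division while protein synthesis continues, even an unregulated promoter gives brighter cells. Assuming a typical doubling time of 100 minutes, five hours spans three doublings, enough for a stable GFP to accumulate severalfold.

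The far1Δ mutation should guard against this by removing the normal route to G1 arrest. Yet it leaves pheromone-induced transcription and changes in cell shape in place, and very strong signalling can inhibit division without Far1. This strain lacks both Sst2 and Bar1 and receives up to 1 µM α-factor for five hours, so enlargement or slowed division remains a real risk. Such an effect could be smooth, saturating and reproducible, and could disappear in ste12Δ along with the rest of the mating response. Subtracting autofluorescence would not remove it.

The size of each response therefore decides the matter. Accumulation over roughly three doublings cannot plausibly explain 40-fold, but it could explain much or all of 3-fold or 3.8-fold. Those two promoters may be truly induced, but these measurements cannot show it.

The panel should approve $4,000 for the 40-fold promoter, with high confidence, and hold the other $8,000. Each remaining library should be released only if its promoter's response clearly exceeds that of a constitutive promoter driving the same GFP from the same locus, in the same strain and five-hour dose series.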